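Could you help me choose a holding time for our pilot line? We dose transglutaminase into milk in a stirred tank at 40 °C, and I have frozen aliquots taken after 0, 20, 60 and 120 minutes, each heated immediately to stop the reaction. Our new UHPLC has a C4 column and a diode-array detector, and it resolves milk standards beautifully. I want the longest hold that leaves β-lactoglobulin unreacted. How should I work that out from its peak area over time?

Choose the hold from a gel, because that peak may never fall even while β-lactoglobulin is being consumed. Your column separates by reversed phase, and the products accumulating in the tank probably emerge together with the whey proteins. Nobody has pinned down the interfering species, and sharp peaks from standards cannot exclude them.

First, make enzyme-free controls with the same holds and stopping treatment, and save some unheated milk.

Second, load everything, with protein standards, on a 4–20% SDS-PAGE gel without reducing agent. Look for the β-lactoglobulin monomer band weakening over time relative to its controls. Calibrate the densitometry with a dilution series, and replicate enough to detect the smallest loss you care about.

Third, divide each UHPLC area by its matching control area. Anything above one by more than your repeatability reveals interference, since the tank cannot make β-lactoglobulin. A value of one settles nothing.

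Take the longest hold with acceptable monomer loss on the gel. Keep the UHPLC for tracking casein conversion, but do not count on another gradient to rescue the whey measurement.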